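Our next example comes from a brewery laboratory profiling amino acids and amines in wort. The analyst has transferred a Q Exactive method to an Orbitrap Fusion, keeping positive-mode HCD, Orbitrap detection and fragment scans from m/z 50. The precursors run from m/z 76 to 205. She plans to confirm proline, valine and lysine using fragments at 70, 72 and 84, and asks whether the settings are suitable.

Recall that a Fusion can underdetect fragments above roughly five times the first mass. With a start of 50, that becomes a concern for precursors beyond about 250, which is why broad methods begin near 85. Results vary among laboratories, so check that tentative limit with a heavy standard whenever you work up there.

Her largest precursor, however, is 205. Everything she needs already fits, and moving to 85 would discard all three diagnostic fragments. She should keep 50, tune collision energy and match against references as usual.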